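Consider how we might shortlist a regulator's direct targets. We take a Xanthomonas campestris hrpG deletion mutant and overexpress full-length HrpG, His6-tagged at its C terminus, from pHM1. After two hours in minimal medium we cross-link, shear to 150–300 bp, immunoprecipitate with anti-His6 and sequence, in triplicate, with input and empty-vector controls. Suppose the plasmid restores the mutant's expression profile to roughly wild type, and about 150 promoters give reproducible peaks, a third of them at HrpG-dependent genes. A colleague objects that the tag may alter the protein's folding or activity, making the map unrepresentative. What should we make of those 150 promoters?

ChIP was largely worked out on abundant proteins bound to chromatin, and it relies on the bait being functional, cross-linkable and present at a sensible level. Your colleague's concern is reasonable, since an OmpR-family regulator carries its DNA-binding domain at the C terminus. But to distort the map broadly, the tag would have to change which promoters HrpG recognises, and that should also distort expression. The tagged protein is the only HrpG present and it restores the profile, so any defect is probably slight.

Abundance matters more. Overexpression can fill weak sites that native HrpG rarely occupies, and your controls won't remove those, because the binding is real. This could account for some peaks, but HrpG dependence at a third of them is hard to explain by indiscriminate binding unless a similar share of the whole genome responds.

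I would treat the 150 as a credible map of promoters HrpG can occupy under these conditions, and the roughly 50 at HrpG-dependent genes as your shortlist of direct targets. The other hundred may be silent sites, matter under other conditions or reflect overexpression. Rank the shortlist by enrichment and shared motif, then test the leaders by mutating their binding sites. The tag gives you no reason to redo the map.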